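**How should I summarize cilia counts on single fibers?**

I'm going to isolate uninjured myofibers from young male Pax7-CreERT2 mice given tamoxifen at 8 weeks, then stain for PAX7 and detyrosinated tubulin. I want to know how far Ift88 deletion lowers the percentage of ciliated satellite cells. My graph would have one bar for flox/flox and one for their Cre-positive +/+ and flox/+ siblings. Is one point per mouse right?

Your sibling bar contains Cre-positive flox/+ mice. After tamoxifen, their satellite cells have only one working Ift88 copy, and in young males like yours that lowers ciliation to a level between wild type and knockout. Mixing them in pulls the control bar down and makes the deletion look less effective than it is.

One point per mouse is right. Score blind, with at least four mice of each genotype. Draw three bars, and measure the knockout's loss against the tamoxifen-treated, Cre-positive +/+ littermates alone.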